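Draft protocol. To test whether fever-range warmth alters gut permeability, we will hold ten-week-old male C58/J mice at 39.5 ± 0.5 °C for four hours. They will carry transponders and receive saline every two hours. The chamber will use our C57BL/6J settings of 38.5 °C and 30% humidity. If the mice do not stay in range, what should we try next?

Comments. The setting comes from different subjects, and an inherited rule predicts its original subjects' behaviour wherever it goes. Microscopists meet this when they assume that the stain DAPI bleaches with the cube of laser power, as many dyes do. For unknown reasons, it can bleach less steeply.

Our inherited rule says that a mouse runs one degree above the chamber. That underestimates C58/J, so damage from excess heat could be blamed on ordinary fever.

Skip the 38.5 °C attempt, which takes this strain above 40 °C even though it rests cooler. Trimming one degree can still overheat it, since it needs about five degrees less.

1. Begin with two or three mice at 33.5 °C, reading every five minutes until stable.
2. Add 0.5–1 °C only when they plateau below target, and turn down as the hottest nears 40 °C.
3. Remove and cool any mouse at 40.5 °C or in distress.
4. Keep the setting that holds each mouse in range throughout.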